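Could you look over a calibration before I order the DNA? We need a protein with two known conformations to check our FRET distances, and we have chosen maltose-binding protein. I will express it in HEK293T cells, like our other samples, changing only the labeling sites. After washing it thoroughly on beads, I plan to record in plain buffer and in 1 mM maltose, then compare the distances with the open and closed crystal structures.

Add W340A to that order and raise the maltose to 10 mM. With its native pocket, MBP from these cells can arrive already closed, apparently holding a host ligand that survives washing and ion exchange. Both of your samples would then report the closed distance. W340A weakens binding enough to restore switching, but the maltose Kd becomes about 280 µM, so 1 mM fills only 78% of sites, while 10 mM fills 97%. The evidence for carryover is limited, so titrate your protein and call it open only after seeing a saturable change of about the predicted size.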